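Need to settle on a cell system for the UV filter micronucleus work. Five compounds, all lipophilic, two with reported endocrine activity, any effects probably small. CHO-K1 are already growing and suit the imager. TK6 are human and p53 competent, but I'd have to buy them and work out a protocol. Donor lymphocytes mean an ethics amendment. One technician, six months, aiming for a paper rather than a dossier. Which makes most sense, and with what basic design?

I'd use the CHO-K1. Detecting small effects takes independent repeats and plenty of scored cells, and a working line on an imager gives you both within six months.

1. Spend the first month on solubility, range finding and checking the imager against manual scoring. Keep DMSO constant at 0.5% or less.
2. Follow OECD TG 487, with 3 to 4 hours of treatment with and without S9, harvesting at about 24 hours, plus a continuous 24 hour treatment without S9. If your imaging protocol scores binucleates, use cytochalasin B at 3 µg/mL.
3. Test five concentrations at twofold spacing or closer, stopping at about 55% cytotoxicity or the lowest precipitating concentration. Include wells without cells, since precipitate or compound fluorescence can fool the imager.
4. Run three independent experiments with duplicate cultures, scoring at least 4,000 cells per concentration each time and doubling up the solvent controls. Use the early control variation to check whether you need a fourth or fifth run to detect a 1.5-fold rise.
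5. Include mitomycin C, colchicine and, with S9, cyclophosphamide, at doses giving modest responses so that they demonstrate sensitivity.
6. Test for a concentration trend with experiment as a block, and report confidence intervals so that negatives are informative too.

Lipophilic compounds bind to plastic and serum, so make stocks in glass, dose promptly and keep to one serum lot and percentage. If you can, measure the top concentration in medium at the start and end of treatment.

The main weakness of CHO-K1 is its mutant p53, which makes misleading positives more likely, so reserve the last two months for confirming one or two hits in TK6, ideally with a collaborator. If a hit slows TK6 growth without raising micronuclei, try 48 hours of treatment without S9, then wash and give about 23 hours in cytochalasin B before dismissing it. A 24 hour exposure can miss oestradiol in these cells even with recovery, though for UV filters this is only a precaution.

I'd start with TK6 only if human relevance or p53 signalling is the paper's central claim. Lymphocytes are worth the amendment for a follow-up in primary cells. None of the three models sex hormone signalling well, so if the two endocrine-active filters are oestrogenic, testing them in MCF-7 with and without fulvestrant may be the better extension.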